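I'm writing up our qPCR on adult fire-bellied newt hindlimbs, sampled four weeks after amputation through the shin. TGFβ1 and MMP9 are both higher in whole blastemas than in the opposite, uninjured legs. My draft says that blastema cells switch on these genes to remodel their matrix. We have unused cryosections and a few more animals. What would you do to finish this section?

Hold that sentence until you have tested erythrocytes. In newts they are nucleated, express TGFβ1 and metalloproteases, and pool in blastema vessels, so their arrival alone could explain the increase. Other groups report mixed findings, so check your animals.

Measure both targets in blood and, if positive, in purified red cells, with no-reverse-transcriptase controls. Most importantly, hybridize probes to your cryosections alongside negative controls, and see whether the labeled cells are erythrocytes within vessel walls. For now, write that the transcripts are enriched in whole blastemas and may come from resident cells, accumulated erythrocytes or both.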